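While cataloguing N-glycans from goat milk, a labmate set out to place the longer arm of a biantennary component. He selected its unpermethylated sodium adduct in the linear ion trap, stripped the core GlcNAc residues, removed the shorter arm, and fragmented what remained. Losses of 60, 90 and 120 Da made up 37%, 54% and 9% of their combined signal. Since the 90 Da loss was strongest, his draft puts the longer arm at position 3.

The cross-ring pattern of a sodiated 1→6-linked mannose depends on how the ion was made. It is normally about 5:3.5:1, but becomes about 4:6:1 when the 3-arm is cleaved last. He removed the arm last, so his numbers point to a longer 6-arm. Position 3 would require a 90 Da loss at least five times each of the others. He should repeat from the intact glycan, removing the core last, and look for 5:3.5:1. Because these ratios are only lightly tested, he should run a known standard alongside.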